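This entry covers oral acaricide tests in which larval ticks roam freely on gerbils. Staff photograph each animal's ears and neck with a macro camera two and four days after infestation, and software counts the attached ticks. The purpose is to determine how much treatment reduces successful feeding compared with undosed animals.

The photographs include dead ticks and miss feeders under fur, so differences between image counts can overstate efficacy.

1. Apply equal larval numbers and cage gerbils individually above water, because one underdosed animal may produce all survivors.
2. Collect replete larvae twice daily from infestation until feeding ceases, because they demonstrate completed meals.
3. Calculate 100 × (1 − treated mean / control mean) from those collections, so that natural failures are allowed for.
4. Repeat the calculation with nymphs about eight weeks later, because some fed larvae never molt.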